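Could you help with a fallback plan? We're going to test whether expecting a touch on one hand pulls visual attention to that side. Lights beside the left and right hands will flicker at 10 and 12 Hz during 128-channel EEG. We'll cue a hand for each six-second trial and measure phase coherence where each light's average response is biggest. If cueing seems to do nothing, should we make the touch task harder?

Consider first how much of the response that analysis sees. It watches the crest of a broad pattern, and a crest can hold steady while the flanks rise. A stronger manipulation may not help if the change falls outside the area being measured.

Each light's crest will normally be over the opposite hemisphere. With visual cueing, though, attention can change power and coherence on the same side as the stimulus. A wider response might explain this, but that hasn't been established, and I can only suspect that touch behaves similarly. If so, you might rebuild a perfectly good task or wrongly deny a link between the senses.

So make reanalysis your first fallback, and specify it now. Calculate coherence at every electrode and subtract uncued from cued maps, separately for each person and light. Give each electrode about seven neighbours, including links across the midline, and run a whole-scalp cluster permutation test with 1,000 or more sign flips, correcting for both tags. Should an ipsilateral cluster emerge, inspect the adjacent frequency bins, since spontaneous alpha is also stronger on the attended side. An effect driven by your lights should peak narrowly at 10 or 12 Hz.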